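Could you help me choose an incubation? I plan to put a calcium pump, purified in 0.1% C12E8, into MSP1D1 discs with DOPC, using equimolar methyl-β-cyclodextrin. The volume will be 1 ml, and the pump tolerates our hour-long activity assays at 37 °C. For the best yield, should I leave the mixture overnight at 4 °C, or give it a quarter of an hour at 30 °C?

What catches my eye is how abruptly your detergent will disappear. When molecules lose their solubiliser quickly, they have little time to sort themselves out, and cooling probably leaves that sorting behind.

For you, cyclodextrin sets the deadline and lipid exchange has to meet it. Empty DOPC discs come out scarcer and more varied in the cold. Nobody can give you the size of that penalty for loaded discs, but you risk wasting pump, and your assays suggest that it needs no such protection.

Take the short incubation. Although DOPC is fluid at 4 °C, fluidity doesn't guarantee good assembly, and you shouldn't count on extra hours to compensate. Warm the mixture to 30 °C for 5 minutes, mix in all the cyclodextrin at once, and allow 15 minutes there. Move to 4 °C for centrifugation and size exclusion.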